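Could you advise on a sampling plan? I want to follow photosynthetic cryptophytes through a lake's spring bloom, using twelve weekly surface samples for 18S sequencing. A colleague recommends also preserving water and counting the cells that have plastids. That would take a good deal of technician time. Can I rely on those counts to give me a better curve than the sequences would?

Most people would first delete CRY1 and Goniomonas and call the remaining cryptophyte reads algae. That leaves an assumption unchecked. In at least one reservoir, photosynthetic genus names dominate those reads, although pigmented cryptophytes are nearly absent before the bloom. The surface then teems with cells that bind a cryptophyte probe, show no plastid and mostly aren't CRY1. Some of the reads conceivably come from them.

Counting gives you a workable curve that is independent of probes and sequence names. I can't promise it will be more accurate, and filtered reads might serve perfectly well in your lake.

Fix part of all twelve samples in Lugol's and keep the bottles dark. Start with six, spread from before the bloom until after it. Count and measure plastid-bearing cryptophytes in settling chambers, and tally your comparison taxa too, so that cells and filtered reads become shares of the same taxa and size range.

If those shares move together, use reads for relative abundance with occasional counts. If they part ways, count the other six bottles and plot biovolume.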